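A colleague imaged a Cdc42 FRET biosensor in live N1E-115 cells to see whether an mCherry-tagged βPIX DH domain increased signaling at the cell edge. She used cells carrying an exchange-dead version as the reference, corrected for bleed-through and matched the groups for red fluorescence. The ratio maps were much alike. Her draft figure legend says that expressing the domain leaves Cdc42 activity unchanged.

That legend needs an mCherry-only reference. The DH domain is also where non-muscle myosin II grips and restrains Dbl-family exchange factors. Even dead copies can activate Cdc42, apparently by displacing native factors, so matching maps could conceal a shared rise.

She should divide each group's FRET ratio by the mCherry-only value. To test competition for the inhibitor, she should immunoprecipitate endogenous βPIX through a region outside DH and look for reduced myosin IIB per βPIX. Reports of this effect are inconsistent, so her own cells must settle it.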